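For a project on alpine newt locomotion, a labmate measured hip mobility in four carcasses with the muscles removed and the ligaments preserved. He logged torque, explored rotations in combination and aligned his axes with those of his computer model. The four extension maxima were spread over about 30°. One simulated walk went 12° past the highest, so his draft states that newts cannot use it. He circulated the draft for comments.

That conclusion does not follow, because his specimens differ by more than the disputed 12°. However carefully a few dissected hips are measured, a living animal may exceed them in routine walking. He should keep the candidate, run the model with both recorded and wider limits, and write: "This walk passes our sampled extension by 12°, which is insufficient to exclude it." No general safe margin is known. To learn whether newts really move this way, he should compare the full stride with bone poses from live animals, ideally using biplanar X-ray video.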